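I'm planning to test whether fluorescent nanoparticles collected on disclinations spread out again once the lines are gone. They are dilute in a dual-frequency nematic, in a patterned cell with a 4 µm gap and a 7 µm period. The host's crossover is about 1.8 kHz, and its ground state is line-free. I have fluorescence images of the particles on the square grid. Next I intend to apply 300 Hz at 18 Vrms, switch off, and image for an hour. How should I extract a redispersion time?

First make sure the lines are really gone, because your redispersion time depends on it. Your 300 Hz step can align the bulk vertically yet leave enough structure for parts of the grid to re-form at zero field. Particles held by those lines would look like slow dispersers or permanent aggregates. A stronger pulse would not guarantee removal.

1. Determine the crossover of the loaded mixture under your imaging conditions, by finding where the field reverses its aligning effect. Warming from the lamp can raise it.
2. Replace the pulse with a frequency ramp that starts above crossover and ends below it, with margin for drift. Try 5 kHz to 800 Hz at a steady 8 Vrms over tens of seconds. This is the essential change, since vigorous director fluctuations near crossover destabilize the lines.
3. Follow the breakup in transmitted light. If it is incomplete, use a slower ramp or a modestly higher voltage, remembering that heating goes roughly as frequency times voltage squared.
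4. Keep 800 Hz on until the sample is mostly upright and has no lines, then cut the drive.
5. After relaxation, check each field of view, including without polarizers. Returning grid patches mean the reset failed. Mask occasional domain boundaries and lines forced by anchoring flaws.
6. In verified fields, measure the background-corrected fluorescence along the former lines and between them. Calculate C = (line intensity / between-line intensity) − 1. Starting from the first relaxed frame, report the time for C to halve, or a lower bound if it has not halved within the hour.

The ramp may itself move particles, so compare images from before and after it and report that change separately. This reset has only qualitative support, and particles could stabilize the lines. Check over repeated cycles that your loaded cell stays clear, since the line-free texture must still have the lowest free energy.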